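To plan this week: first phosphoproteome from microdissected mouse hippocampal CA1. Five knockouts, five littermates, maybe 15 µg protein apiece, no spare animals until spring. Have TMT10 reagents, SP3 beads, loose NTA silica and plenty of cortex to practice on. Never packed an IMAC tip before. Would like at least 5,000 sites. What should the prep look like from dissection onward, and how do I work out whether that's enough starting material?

I'd digest with SP3, label all ten samples, and enrich the pool once. Expect roughly 75 to 120 µg of pooled peptide, which makes 5,000 sites plausible on a modern Orbitrap, though not assured on a first attempt. Spend this week rehearsing on cortex.

Dissect quickly on ice, alternating genotypes and keeping the time to freezing constant, because phosphorylation changes within minutes of death. Lyse in about 30 µL of 2% SDS, 50 mM HEPES pH 8.5 with phosphatase inhibitors, heat at 95 °C for five minutes, sonicate, and assay a little by BCA. Reduce and alkylate, then bind to 150 µg of SP3 beads in at least 50% ethanol and wash three times with 80%. Digest overnight in 20 µL of HEPES with Lys-C and trypsin, each at 1:50.

Label each digest with 60 to 80 µg of TMT for an hour, avoiding Tris and ammonium buffers. Confirm over 98% labeling before quenching with hydroxylamine, then pool, desalt, and save 5% for protein levels.

For the tip, pack a few microliters of settled silica over a C8 plug. Strip any nickel with 100 mM EDTA, rinse with water, charge with 100 mM ferric chloride, and equilibrate in 0.5% acetic acid in water, about pH 3. Use this mild buffer because TMT-labeled phosphopeptides can escape binding in the stronger acid used for unlabeled ones. Dissolve the dried pool in it, load slowly, and pass the sample through twice. Wash with 1% TFA in 80% acetonitrile, then 0.5% acetic acid, keeping the flow-through and washes. Elute with 1% ammonia followed by 50% acetonitrile, collecting into formic acid. Test the spin speed on a spare tip so the bed stays wet. Analyze with a two to three hour gradient and high-resolution MS2.

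To judge sufficiency, take ten 15 µg cortex aliquots through everything, including labeling, then repeat at 7.5 µg. Count localized sites quantified across all channels, aiming for over 85% phosphopeptides and median CVs below 20%. If the lower input reaches 5,000, proceed. Poor specificity suggests the tip or loading conditions, so try a commercial Fe-NTA tip. If only depth falls short, dry, desalt and re-enrich the flow-through and washes, since good specificity and CVs can hide losses. A strong second eluate means binding needs work. Otherwise try three high-pH fractions, keeping any CA1 frozen until the rehearsal passes.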